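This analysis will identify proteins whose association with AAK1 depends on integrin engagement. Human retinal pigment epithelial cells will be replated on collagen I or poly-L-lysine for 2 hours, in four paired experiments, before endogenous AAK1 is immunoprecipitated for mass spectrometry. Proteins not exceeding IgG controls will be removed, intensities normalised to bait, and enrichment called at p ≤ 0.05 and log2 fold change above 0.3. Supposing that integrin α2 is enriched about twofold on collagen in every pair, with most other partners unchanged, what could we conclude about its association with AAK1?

We would conclude that plating on collagen increases the association of integrin α2 with AAK1, as expected if engagement of this collagen receptor promotes it. A twofold change is a log2 value of about 1, well above the 0.3 threshold, and similar enrichment in all four pairs should meet the significance criterion.

One alternative is that cells on collagen simply contain more α2, so that more is recovered with the same amount of AAK1. To explain the result, however, total α2 would have to differ about twofold within 2 hours between cells from the same starting culture. Integrins are abundant, long-lived proteins that are mostly recycled, with half-lives of roughly half a day or more, and new subunits take hours to fold, pair and mature. Neither synthesis nor degradation is likely to open such a gap in that time. Engagement can change the receptor's conformation, clustering and trafficking within minutes, which fits the timescale much better.

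The other features of the result support this reading. The IgG filter removes background binders, normalisation to bait accounts for differences in AAK1 recovery, and the stability of most other partners argues against a general increase in co-precipitation.

We will report α2 as a collagen-enhanced partner of AAK1, meaning that the two are recovered in a shared complex, whether through direct contact or an adaptor, and take it forward as a leading candidate.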